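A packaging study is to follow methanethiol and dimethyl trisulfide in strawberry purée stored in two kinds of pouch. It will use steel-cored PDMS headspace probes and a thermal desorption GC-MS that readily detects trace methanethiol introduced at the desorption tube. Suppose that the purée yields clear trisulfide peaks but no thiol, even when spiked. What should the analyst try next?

Escape through the cold trap is the obvious worry, but thiol introduced upstream of it reaches the detector.

The purée itself may consume thiol, but another suspect is extraction, where a sensitive molecule spends a long time among materials presumed inert. Such steps can replace a compound with its chemical neighbours. Hydrochloric acid used to remove a protecting group can also exchange bromine for chlorine on an electron-rich ring, probably by reversing bromination, and the cure is to change the acid.

Here the component to question is the steel, which may oxidise thiol to polysulfides, though this is not established. The analyst could blame the pouches for oxidation that occurred during sampling.

Upgrading to a carbon-containing coating is therefore no sure fix, since those steel-cored probes can also miss methanethiol outright. Replace the probe with a thin extraction film and one glass-jacketed PDMS stir bar. Suspend both over 3 g of unstirred purée in a sealed 20 mL vial for 150 minutes at 40 °C, then desorb them in one tube. As outcomes vary between laboratories, confirm the change with 10 µg/kg of methanethiol alone, which should appear without enlarging the disulfide or trisulfide peaks.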